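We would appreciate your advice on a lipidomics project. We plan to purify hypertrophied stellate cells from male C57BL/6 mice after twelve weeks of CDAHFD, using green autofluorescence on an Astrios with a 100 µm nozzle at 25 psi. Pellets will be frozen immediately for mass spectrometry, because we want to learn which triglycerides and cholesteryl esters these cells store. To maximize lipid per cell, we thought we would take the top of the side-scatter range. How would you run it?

I would cap side scatter instead. At the top, expect only about 25% intact cells, with the rest opaque and lacking discrete droplets, quite possibly through damage. The medium band gives nearer 50%, so it enriches without purifying. Green fluorescence won't distinguish the two forms.

Before freezing anything, collect a test sample from each band and score both, along with pre-sort cells, by phase contrast and trypan blue. Send the medium band for lipidomics if it is plainly more intact. If there is no clear advantage, send the full bright population.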